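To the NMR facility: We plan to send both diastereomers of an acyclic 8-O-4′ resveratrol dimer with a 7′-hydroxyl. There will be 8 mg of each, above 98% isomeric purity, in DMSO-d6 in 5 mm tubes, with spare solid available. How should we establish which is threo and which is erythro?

Reply: Overlap between isomers is the usual worry, but your purity disposes of that. More important is that the customary test was developed on different compounds in a different medium, and such tests predict the old system's behaviour whatever you give them. An oxidant dose that merely delays bacteria in broth can prevent all colonies on agar, probably because scattered cells cannot clear it together.

Here the inherited figures are H-7′/H-8′ couplings from neolignans, mostly in chloroform: 7–9 Hz for threo and 3–4 Hz for erythro. Your pair in DMSO will give about 6.4 and 6.3 Hz, so both would look threo. ROE is no better, and the 7′-ethers defeat both methods too.

Please book carbon, HSQC and HMBC spectra under matched conditions. We will provisionally call threo the isomer with C-7′ and C-8′ both 0.5–1 ppm higher. Send the spare solid for acetone-d6, where its H-8′ doublet should show about 7.0 Hz, against 5.8 Hz for erythro.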